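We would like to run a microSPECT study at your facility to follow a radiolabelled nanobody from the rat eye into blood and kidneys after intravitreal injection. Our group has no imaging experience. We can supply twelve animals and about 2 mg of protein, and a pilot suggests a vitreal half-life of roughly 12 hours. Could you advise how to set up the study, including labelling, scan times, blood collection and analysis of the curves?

I would use indium-111 and scan the same rats repeatedly over 72 hours, measuring blood by gamma counting because it will probably be too faint to image. The isotope's 2.8 day half-life suits your kinetics, whereas technetium-99m suits only the first day. Indium stays in kidney tubules after protein breakdown, so renal signal reflects cumulative uptake. Radioiodine is preferable if you want less retention, but requires thyroid blocking.

Conjugate about 0.5 mg initially with a chelator such as CHX-A''-DTPA, aiming for roughly one per molecule. Confirm radiochemical purity above 95%, retained binding and 72 hour stability in vitreous and serum. Aim for 2 to 5 MBq on 5 to 10 micrograms in 3 microlitres, injected into one eye. Achieving that concentration is often the hardest step, so do a trial labelling first.

Use two rats as a pilot, four for serial imaging, and six for tissue counting, three each at 6 and 24 hours. Scan under isoflurane immediately and at about 2, 6, 12, 24, 48 and 72 hours, allowing 15 to 30 minutes each for head and kidneys, with CT for anatomy. Keep the animals warm and their corneas lubricated. The first scan establishes the delivered dose and reveals misplaced injections.

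Collect about 100 microlitres of tail blood at 30 minutes, at each later scan, and at 1 and 36 hours. Blood may peak within a few hours, or at around 12 to 36 hours if protein leaving the vitreous is slow to reach the circulation. Not every molecule shows this delay, so check in the pilot rats. After the last scan, count eyes, kidneys and liver to verify the images. Check some plasma by size exclusion, where counts permit, since radioactivity need not mean intact nanobody.

Calibrate the scanner and counter against the same stock, using an eye-sized phantom, and express decay-corrected results as percentage of injected dose. Fit each eye with an exponential, and report blood AUC, peak time and kidney uptake over time. Late blood levels will probably fall in parallel with the eye, so true systemic clearance would require an intravenous group. With that group, you could also compare direct transfer with a transit compartment between eye and blood, fitting its rate with the others fixed. Start the animal and radiation approvals now, as they usually take longest.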